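A peptide chemist whose tagged substrate stays linear will naturally blame the ring-forming enzyme. However, the enzyme encounters the tag too. FLAG can prevent cyclisation by the enzyme ProcM, possibly through its dense charge, where the more neutral HA permits it. On any short chain, a few extra residues can change what partners recognise.

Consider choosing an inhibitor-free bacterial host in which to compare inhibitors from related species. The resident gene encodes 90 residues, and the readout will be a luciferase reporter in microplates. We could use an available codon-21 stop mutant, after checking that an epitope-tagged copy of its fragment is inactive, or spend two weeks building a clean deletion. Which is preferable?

The first route also judges a short chain by an extended version. The fragment corresponds to the substrate, and its target to the enzyme. If the tag disrupts their interaction, an inhibited host will pass as empty, and introduced inhibitors will seem weak because little signal remains to suppress.

Evidence from one protein indicates that a twenty-residue remnant can keep full activity yet lose it with even a small tag. Here, unlike the ring-forming case, exchanging tags is no safeguard. Build the deletion, sparing any overlapping genes. Accept the stop mutant as a substitute only if, with nothing fused to its peptide, it matches the deletion's reporter signal in an assay that includes wild type.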